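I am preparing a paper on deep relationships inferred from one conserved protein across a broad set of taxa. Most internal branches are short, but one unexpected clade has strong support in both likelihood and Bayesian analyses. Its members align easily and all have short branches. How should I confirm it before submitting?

Most people would drop the fastest taxa and see whether the clade survives. It can survive and still be wrong, because moderately fast lineages keep attracting each other, leaving slow ones united by ancestral residues. Instead, rank all taxa without your tree, by unique substitutions at conserved columns and by how often added random sequences join them under parsimony. Remove the main attractors and repeat for about four rounds. If your members remain the slowest, report that the clade cannot be distinguished from artifact. It may still be real, so examine other genes.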